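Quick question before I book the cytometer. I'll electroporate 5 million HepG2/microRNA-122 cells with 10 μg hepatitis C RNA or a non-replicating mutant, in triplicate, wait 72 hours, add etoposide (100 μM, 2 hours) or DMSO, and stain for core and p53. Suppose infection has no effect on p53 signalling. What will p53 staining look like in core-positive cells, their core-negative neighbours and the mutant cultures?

HepG2 cells have wild-type p53, which MDM2 normally keeps at low levels. Etoposide causes DNA breaks that interrupt this turnover, and two hours at 100 μM should produce enough accumulation to see by intracellular staining.

The main thing I'd weigh is whether electroporation itself alters that response, since the pulse and a large RNA load both stress cells. To imitate an effect of infection, though, that stress would have to persist for three days and differ between your populations. Most acute injury should have resolved by 72 hours, with badly damaged cells already lost. More importantly, the core-negative neighbours went through the same pulse, and the mutant cultures received the same pulse and amount of RNA. Core-positive cells may have taken up more RNA initially, but a lingering effect of that should be small beside the response to this etoposide dose. Your DMSO samples will also reveal any difference in baseline. Stress caused by ongoing replication would be an effect of infection, which you have supposed leaves p53 alone.

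You should therefore see low p53 staining with DMSO and a clear shift to higher fluorescence with etoposide, of about the same size in core-positive cells, their core-negative neighbours and the mutant cultures. Within each treatment, the three p53 histograms should largely overlap, with similar medians and percentages of p53-high cells, although not every cell will respond equally. The mutant cultures should be essentially core-negative, because the input RNA and the little core translated from it will have decayed or been diluted. On a plot of core against p53, the replicating cultures will show two core populations moving up the p53 axis together, and the mutant cultures a single population moving by the same amount. I'd go ahead and book it.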